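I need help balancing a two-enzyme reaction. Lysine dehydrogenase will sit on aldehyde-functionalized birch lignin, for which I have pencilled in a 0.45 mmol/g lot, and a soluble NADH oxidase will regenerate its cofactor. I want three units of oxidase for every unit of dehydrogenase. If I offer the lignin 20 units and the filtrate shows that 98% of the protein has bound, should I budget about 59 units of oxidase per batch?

That calculation counts bound enzyme as working enzyme, and would greatly overstate the oxidase needed. Lysine dehydrogenase binds almost completely to sparse and dense lignin alike, but sparse lignin gives only about a thirtieth of the activity. Change to about 1.5 mmol/g aldehyde and coat it with polyethyleneimine, which improves recovery further. Reduce with borohydride, wash, and bind the enzyme for 1 h at 25 °C in 10 mM phosphate, pH 8. Expect well under 20 units even then. Assay the washed solid, and budget three times its measured units in oxidase.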